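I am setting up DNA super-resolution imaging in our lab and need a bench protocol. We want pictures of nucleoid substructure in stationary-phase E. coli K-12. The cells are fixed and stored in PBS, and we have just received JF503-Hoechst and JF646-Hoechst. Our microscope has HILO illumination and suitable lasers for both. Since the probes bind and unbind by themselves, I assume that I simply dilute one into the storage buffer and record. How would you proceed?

That would produce an image, but with fewer photons than you could have. These probes do not need a switching buffer, yet they shine more brightly in Tris containing cysteamine (MEA) than in PBS. The buffer in step 2 is therefore the important change.

1. Treat the fixed cells with 0.5% Triton X-100 for 45–60 minutes and wash them.
2. On the day, make 100 mM Tris, 100 mM MEA and 10 mM NaCl. Set the pH to 8.0 after the MEA has dissolved. You need no oxygen scavenger.
3. Start with JF503-Hoechst, which gains most. Its localisation error should drop to around two-thirds of the PBS value. Add it at 400 pM and work up towards 800 pM, stopping before spots overlap. The best concentration varies with growth and sample preparation.
4. Acquire 10,000–15,000 frames in HILO at 1–5 kW/cm². Use 20–30 ms exposures to suit binding events of about 20–50 ms.
5. Verify the improvement by imaging the same cells in PBS and in the new buffer without altering any settings. Wash at least three times at the exchange. Calculate photons per frame and nearest-neighbour (NeNA) precision before any merging.
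6. Compare event durations and plot localisations against time. Thiols have a reputation for causing dark states, but here you should see similar durations and a steady rate. Shorter events would be a warning of induced blinking.
7. Merge consecutive localisations and render the image.

The advantage is established only for the complete mixture in fixed E. coli, and its mechanism is unproven. To learn what MEA itself contributes, add a matched control without it. Do not count on the same benefit in living cells or with other dyes. If you later add PAmCherry, move to thiol-free 150 mM Tris at pH 8.0, because reducing buffers can impair that protein.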